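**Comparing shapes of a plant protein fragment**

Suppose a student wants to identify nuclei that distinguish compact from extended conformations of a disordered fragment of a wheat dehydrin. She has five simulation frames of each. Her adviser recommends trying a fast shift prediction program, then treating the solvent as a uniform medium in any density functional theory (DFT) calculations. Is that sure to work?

Yes, this gives better separation for very compact versus very extended states of a disordered, proline-rich peptide. There, at about five frames per state, adding simulation waters erases most DFT separation while improving amide proton shifts, and empirical predictors outperform DFT. It is not assured for a dehydrin, and findings vary among laboratories. Nor does greater separation prove greater accuracy.

The student should run SPARTA+ first. For every available nucleus, whatever its type, she divides the difference between state means by the pooled standard deviation and looks for values above 3.29. Most will fall short.

If she needs DFT, she should name several test residues in advance. She then calculates their shifts in the COSMO continuum, at a dielectric constant of 78.4, using the same frames with and without waters within 4 Å. Failure of both models is inconclusive and calls for different residues. Wherever useful separation survives or grows, the waters stay. If they repeatedly reduce it, she runs the full screen in continuum alone.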